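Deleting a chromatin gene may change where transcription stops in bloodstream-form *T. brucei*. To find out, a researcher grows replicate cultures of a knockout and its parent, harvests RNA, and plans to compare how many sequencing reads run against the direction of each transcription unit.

Those reads comprise responsive RNA, S, and unchanged background, B. Multiplying S by k gives the ratio (kS + B)/(S + B), which approaches one as B grows, regardless of depth. Baseline antisense is roughly 10–100 times higher after rRNA depletion than after poly(A) selection, probably explaining why only selection reveals local peaks upon base J loss. But S must also be captured, and selection largely misses the broad rise upon H4v loss. Therefore, make both stranded libraries from every sample, normalize to mapped reads, and compare knockout with parent within each preparation.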